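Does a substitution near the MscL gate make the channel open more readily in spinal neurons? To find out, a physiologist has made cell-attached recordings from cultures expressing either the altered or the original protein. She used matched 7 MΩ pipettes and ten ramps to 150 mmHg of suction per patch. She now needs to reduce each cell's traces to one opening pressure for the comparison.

The right summary follows from what the ramps evoke. Early ones often produce partial responses, which are flurries of small events at threshold A. Repetition often brings full responses, which are bigger, quieter and sharply terminated on release, at threshold B. The cytoskeleton probably resists stretch initially, leaving A similar across variants while B reveals the mutation.

If a fraction f of sweeps is partial, the overall mean is M = fA + (1 − f)B. Assuming equal f in both groups and ΔA ≈ 0, the difference becomes ΔM ≈ (1 − f)ΔB. An even mixture thus halves the effect, and first ramps, where f may approach one, can erase it.

She must therefore estimate B directly. She should classify waveforms blind to variant and pressure, drop sweeps that miss baseline on recovery, and compare per-cell mean onset pressures from full responses alone. Partial thresholds, cycles to conversion and unconverted patches are reported separately, with A never replacing B.

Because evidence for this model is slim, she should verify that B plateaus and agrees with excised patches.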